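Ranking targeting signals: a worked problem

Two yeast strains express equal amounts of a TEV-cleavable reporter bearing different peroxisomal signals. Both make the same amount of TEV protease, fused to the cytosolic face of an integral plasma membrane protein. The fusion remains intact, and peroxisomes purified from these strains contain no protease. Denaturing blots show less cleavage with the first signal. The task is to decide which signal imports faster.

Begin by asking whether cutting can continue after import. Soluble TEV can probably enter peroxisomes on its folded substrate, masking differences between signals and making it necessary to locate the severed fragment by microscopy. Here the protease is anchored elsewhere and absent from the organelle, so imported reporter is protected and band ratios suffice.

For each lane, divide cleaved reporter by total reporter to obtain c. Since c = k_cut/(k_cut + k_import), the import rate relative to cutting is (1 − c)/c. The first signal has the smaller c and therefore imports faster.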